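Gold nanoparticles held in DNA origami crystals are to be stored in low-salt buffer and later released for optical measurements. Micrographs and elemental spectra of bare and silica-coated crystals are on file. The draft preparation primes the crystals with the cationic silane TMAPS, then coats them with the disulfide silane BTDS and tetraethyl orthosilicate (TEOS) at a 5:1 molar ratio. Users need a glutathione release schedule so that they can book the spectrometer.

Remove TEOS from the preparation before scheduling any release. The draft coating may keep the crystals intact through the whole treatment, leaving no freed particles to measure. BTDS carries two silicon atoms and so provides about 91% of the silicon in that blend, but this figure describes only the feed. The faster TEOS probably forms a continuous, uncleavable network before much BTDS is incorporated.

1. Prime the crystals on the first morning. Shake 40 µL, at 30 nM monomers, with 0.75 µL of TMAPS diluted 1:9 in methanol for 30 minutes at 4°C. The primer binds DNA and gives silica somewhere to grow.
2. Add about 1.9 µL of undiluted BTDS. Bring the tube to room temperature in stages over about eight hours, then shake overnight. The generous dose compensates for slow growth.
3. Divide a pilot batch on the second day. Hold one portion in fresh 10 mM glutathione for three hours and the other without it, then wash both. The untreated portion will show whether the coating protects at all.
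4. Transfer both to magnesium-free Tris-acetate-EDTA for at least three hours, with bare and TEOS-coated controls. Reduced crystals can retain their shape and much of their silicon until magnesium is removed, so elemental spectra alone cannot establish release.
5. Inspect by electron microscopy. Accept the batch if only the bare and reduced BTDS crystals have come apart. If unreduced ones break up, coat with more BTDS for longer, because they are unlikely to survive storage.
6. Book the spectrometer once the pilot passes. Allow at least six hours plus washing from the start of reduction, which covers both incubations.

The warning about blends rests on narrow evidence, and experience elsewhere is mixed. Less TEOS or longer reduction might work, but verify either with steps 3 to 5 before building a schedule around it.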